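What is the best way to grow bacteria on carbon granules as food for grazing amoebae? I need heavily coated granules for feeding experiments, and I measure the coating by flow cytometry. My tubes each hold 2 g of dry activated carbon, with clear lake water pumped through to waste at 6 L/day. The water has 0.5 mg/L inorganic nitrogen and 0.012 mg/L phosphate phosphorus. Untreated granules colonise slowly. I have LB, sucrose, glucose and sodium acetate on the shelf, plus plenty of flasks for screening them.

Most people would screen all four in flasks of lake water and adopt the winner, which will probably be LB. That screen mainly rewards whichever soak contains nitrogen and phosphorus, because a flask's own stock soon runs out. Your tubes receive new minerals all day, and there a firmly adsorbed sugar can produce several times more attached cells.

Start by adding up what the water delivers. Supply per gram equals concentration × flow × time ÷ dry mass. In eight days, each of your grams sees 24 L, containing 12 mg nitrogen and about 0.29 mg phosphorus. Using a 100:10:1 molar ratio of C:N:P, 10 mg of substrate carbon calls for about 1.2 mg nitrogen and 0.26 mg phosphorus. That assumes everything is eaten, so it is probably generous. You have enough, although a much slower pump would leave phosphorus short and you would need to turn it up.

Pick sucrose. Acetate barely sticks, and you can expect to lose about half of a glucose load to the water.

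For each tube, shake the 2 g in 100 mL of sterile 0.48 g/L sucrose at room temperature for 24 hours. Measure dissolved organic carbon before and after. The drop × volume ÷ dry mass should approach 10 mg per gram. Give the granules a quick rinse, pack them and run the lake water through once, letting it provide the bacteria too.

Collect at about day eight. Sonicate and count per dry gram beside an untreated tube, using exactly the same extraction, since recovery is only partial.

Grow a fresh batch for each feeding experiment, because the extra biomass declines and is gone by roughly two months. The community will also be low in diversity. Support for this ranking comes from a single groundwater, so include one flowing LB tube and a few extra sampling days on your first lake run.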